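When a drug alters two processes that feed one measurement, subtraction awards both effects to whichever we had in mind. Cell biologists mop up calcium with BAPTA-AM to ask whether removing damaged mitochondria specifically requires it. The customary dose also halts general cellular recycling, so the requirement is exaggerated.

The error can run the other way. Gadolinium is used to isolate an inward sodium leak that grows when calcium and magnesium around a neuron fall. It probably blocks an unidentified outward current as well. The two partly cancel, and recording more cells only sharpens an underestimate.

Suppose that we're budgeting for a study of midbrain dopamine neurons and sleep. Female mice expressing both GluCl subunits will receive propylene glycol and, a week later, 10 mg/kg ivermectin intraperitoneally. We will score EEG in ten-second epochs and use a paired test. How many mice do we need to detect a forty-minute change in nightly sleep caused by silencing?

Before calculating, ask what that paired difference contains. Alongside silencing sits our second process: at this dose, ivermectin alone can increase waking at the expense of NREM and REM sleep. If the neurons promote sleep, we exaggerate their role, as with the mitochondria. If they promote waking, the effects may cancel, as with the currents. If they do neither, a large sample could convincingly label them sleep-promoting.

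So redesign first. Budget for 5 mg/kg, which on present, thin evidence works without detectably disturbing controls. Don't retreat to 2.5 mg/kg, where even two-subunit mice show no sleep change. Add a group with only the inactive β subunit, large enough that its confidence interval can exclude a forty-minute drug effect. Give both groups both injections, and calculate your sample size for the group × treatment interaction.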